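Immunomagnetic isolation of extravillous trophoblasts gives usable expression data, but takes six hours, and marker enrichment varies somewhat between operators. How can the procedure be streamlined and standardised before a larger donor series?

I'd standardise tissue dissection and digestion first, as these usually contribute most of the operator variation. Time each stage on the next run, then tighten the protocol you already have.

- Fix the input. Use a narrow gestational window, a photographic dissection guide and a set tissue mass per digest volume.
- Reserve single lots of enzyme, antibody and beads. Prepare single-use aliquots, and specify digestion time, temperature and agitation.
- Shorten the cleanup. Prepare gradients during digestion, and test whether a single density cushion can replace a multilayer gradient.
- Count before labelling, keeping cell concentration and bead ratio constant. Include DNase in the digest and filter just before loading to prevent slow columns.
- If selecting on HLA-G from first-trimester villi, inspect a Hoechst-stained aliquot of each eluate. Large, multinucleated syncytiotrophoblast fragments are weakly HLA-G positive and can co-purify, diluting your markers while flow misses them. Carryover probably varies with digestion. Pick them out with a micropipette under the microscope.
- Record yield, viability and HLA-G positivity by flow for every prep, then lyse immediately and extract RNA in batches later.

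Before the series, split about three placentas between operators, comparing the old and shortened protocols where tissue allows. Swapping digests before labelling will show whether variation arises before or during separation. If it is during, an automated separator may be worthwhile.

Set acceptance limits from that pilot, perhaps 85% viability and 90% purity, and balance donor groups across operators. If a shortcut costs purity, keep the longer step.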